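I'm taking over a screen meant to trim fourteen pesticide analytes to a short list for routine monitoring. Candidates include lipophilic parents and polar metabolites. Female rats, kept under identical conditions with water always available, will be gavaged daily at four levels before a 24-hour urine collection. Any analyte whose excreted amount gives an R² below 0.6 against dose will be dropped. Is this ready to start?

Uncertain intake would normally be the first objection, but gavage fixes what each rat receives. I'm more interested in the fact that candidates are judged only after an adjustment whose benefit nobody has checked. Where conditions already suppress a nuisance, adjusting for it can inject more error than it removes. A pass mark then turns that extra scatter into rejections.

The adjustment here is multiplication by urine volume. Identical conditions and a full day's collection probably leave little dilution to remove, and volume is subject to collection losses. The parents' concentrations may barely follow flow at all. I could discard a candidate that would have passed on concentration, and nobody would assay it again.

In this kind of experiment, amount can relate to dose less well than concentration for most of the panel. Nor can I count on it to rescue a middling polar metabolite. The evidence is narrow, but it points to gains of a few hundredths in R², and sometimes losses. A mediocre fit doesn't mean that dilution is to blame.

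Before we start, I'll rewrite the rule to screen on concentration. We'll still record volume and plot it against dose. Amount will replace concentration for a candidate only if a within-group bootstrap supports a real gain. Before dropping anything, I'll also inspect rank correlation and the separation of adjacent doses, in case the response simply flattens at the top.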